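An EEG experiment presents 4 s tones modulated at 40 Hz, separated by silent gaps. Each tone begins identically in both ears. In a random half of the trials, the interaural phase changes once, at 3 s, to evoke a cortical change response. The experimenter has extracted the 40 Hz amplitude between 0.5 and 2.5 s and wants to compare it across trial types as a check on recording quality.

The 40 Hz bin sums an envelope response A and any coincident component H at relative phase φ:

M = |A + H exp(iφ)| = sqrt(A² + H² + 2AH cos φ).

Periodic interaural switching can supply H through a harmonic, possibly inflating M and making 80 Hz modulation safer. Here the only change comes after the analysis window, so H = 0 and M = A, apart from noise.

The usual check is therefore valid. Average complex spectra within each trial type, take the 40 Hz magnitudes, and compare them within listeners.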